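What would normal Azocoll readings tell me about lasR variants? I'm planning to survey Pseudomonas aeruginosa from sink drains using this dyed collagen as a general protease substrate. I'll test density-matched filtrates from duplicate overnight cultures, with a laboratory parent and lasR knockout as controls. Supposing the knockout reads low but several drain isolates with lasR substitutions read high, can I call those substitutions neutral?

You'd be inferring that one pathway works from a result that others might also produce. That tends to clear faulty components, since the remaining activity gets credited to them. A disabled kinase, for example, can still give a positive yeast binding test, probably by acting as a bridge, and its catalysis is then wrongly written off.

Your equivalent of the bridge would be any collagen-digesting enzyme made without LasR. If your isolates have enough, damaging substitutions will look harmless. For Azocoll and drain isolates, that's only a suspicion.

However, a closely related substrate, hide powder azure, can miss protease loss in clinical lasR mutants even when laboratory controls separate. The mechanism is unsettled, but casein and elastin reveal the deficit, so base your phenotype on those. Run the same filtrates on skim milk agar for 16 hours at 37°C and in an Elastin-Congo Red assay, each against wild-type dilutions. If both are low, score protease as reduced regardless of Azocoll, and look for low 3-oxo-C12-homoserine lactone to support LasR deficiency.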